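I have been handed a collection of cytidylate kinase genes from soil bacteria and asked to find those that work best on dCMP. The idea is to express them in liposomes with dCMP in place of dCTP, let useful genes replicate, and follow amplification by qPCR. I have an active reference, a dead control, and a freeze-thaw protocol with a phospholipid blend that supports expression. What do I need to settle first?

Each qPCR signal arises from whatever dCTP a template could use, wherever it was made. Even charged nucleotides may leave one liposome and feed another, so good expression tells me little about fair selection. I'll start with 30 mol% cholesterol to tighten the bilayer. I'll encapsulate my controls separately and run them both alone and pooled equally after the final thaw, with DNase outside. If the dead gene amplifies more when pooled, it is being fed. That percentage rests on thin evidence, so I'll compare against our existing blend too.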